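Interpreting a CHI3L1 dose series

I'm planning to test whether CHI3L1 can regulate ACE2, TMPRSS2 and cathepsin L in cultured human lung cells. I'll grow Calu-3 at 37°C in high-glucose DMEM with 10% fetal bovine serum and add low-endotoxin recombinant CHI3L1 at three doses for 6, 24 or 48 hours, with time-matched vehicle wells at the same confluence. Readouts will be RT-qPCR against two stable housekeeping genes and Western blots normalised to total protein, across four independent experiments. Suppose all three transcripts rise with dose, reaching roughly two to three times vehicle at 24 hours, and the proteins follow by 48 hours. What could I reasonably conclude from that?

The signal begins with recombinant CHI3L1 in the medium, where some may adsorb to plastic, bind serum components or degrade. Those losses would lower the effective dose without creating a dose-dependent rise. Low endotoxin and matched time and confluence make contamination or culture age unlikely explanations. Extraction and reverse transcription losses are largely shared with the two stable reference genes, so a two- to threefold increase reflects more transcript, through either greater synthesis or slower decay.

The proteins have other possible destinations. ACE2 can be shed, TMPRSS2 cleaves itself, and cathepsin L is processed and partly secreted, so lysate blots capture only the retained forms. Altered retention could raise a band, but it would not explain the earlier increase in all three mRNAs. Increased expression is the simpler reading.

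Calu-3 is cancer-derived and could respond differently from normal epithelium. That would matter for a claim about healthy lungs, but the question is whether CHI3L1 can regulate these genes in cultured human lung cells. A lung epithelial line expressing them endogenously is a suitable test of that.

The reasonable conclusion is that added CHI3L1 increases ACE2, TMPRSS2 and cathepsin L expression in Calu-3 cells in a dose-dependent manner, with transcripts rising roughly two- to threefold by 24 hours and cell-associated protein following by 48 hours. The signalling route, effects on enzyme activity and extension to primary cells remain separate questions.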